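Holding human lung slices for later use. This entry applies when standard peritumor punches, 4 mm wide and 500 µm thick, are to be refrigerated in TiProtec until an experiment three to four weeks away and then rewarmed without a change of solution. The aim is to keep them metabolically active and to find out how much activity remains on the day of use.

Alamar Blue signal comes from cellular reducing activity, whereas live/dead signal reflects esterases and membrane integrity. In slices handled this way, TiProtec's iron chelators lower the former, even when staining looks alike.

1. Rest punches overnight and run Alamar Blue, so that each has a baseline.
2. Store at 4 °C without deferoxamine or LK 614, because omission gives roughly fivefold higher readings at four weeks. Reserve complete TiProtec for holds of up to two weeks.
3. Rewarm in the same solution for 3 h at 37 °C to restore working temperature.
4. Repeat Alamar Blue, since staining can miss the loss, and record the blank-corrected fraction of baseline.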